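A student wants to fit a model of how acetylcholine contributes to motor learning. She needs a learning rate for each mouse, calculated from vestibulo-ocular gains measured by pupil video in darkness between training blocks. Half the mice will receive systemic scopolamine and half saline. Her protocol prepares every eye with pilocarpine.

The injection blocks the very muscarinic receptors that her eye drop must activate.

**How does that threaten the learning rates?** Treated pupils can stay too wide to track, corrupting the underlying gains. Extra pilocarpine faces the same blockade.

**What should she change?** She should supplement pilocarpine with brimonidine 0.2%/timolol 0.5%, because brimonidine lessens adrenergic drive to the dilator. Support is anecdotal, so she should first check tracking in treated mice in darkness.

**Which mice need both drops?** All do, from baseline onward. Otherwise, her model could attribute the drops' effects to scopolamine.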